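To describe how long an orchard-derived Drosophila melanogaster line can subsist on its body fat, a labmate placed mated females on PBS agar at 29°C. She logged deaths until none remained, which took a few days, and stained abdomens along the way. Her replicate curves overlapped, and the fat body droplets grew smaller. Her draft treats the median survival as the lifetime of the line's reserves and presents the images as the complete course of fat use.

Neither claim follows yet. Flies on PBS can die while their reserves could still sustain them, so her estimate may be days too short. Overlapping curves show only that the assay is repeatable, and smaller droplets show only that some fat was used.

The most important change is to repeat the work on the mineral base of the holidic diet.

1. Autoclave 20 g agar in roughly 850 mL purified water and let it cool to 60°C. Stir in 100 mL sterile buffer made with 3 mL glacial acetic acid, 3 g KH₂PO₄ and 1 g NaHCO₃.
2. Using separate stocks, add CaCl₂·6H₂O (250 mg), MgSO₄ (250 mg), FeSO₄·7H₂O (25 mg), ZnSO₄·7H₂O (25 mg), CuSO₄·5H₂O (2.5 mg) and MnCl₂·4H₂O (1 mg). Fill to one litre and pour, adding no other nutrients. These quantities are from memory and should be checked.
3. House 15 mated females per vial at 29°C and 65% humidity. Change vials every two days and score deaths morning and evening. The longest survivors may reach about ten days, but expect a lower median.
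4. Run PBS agar and water agar alongside. Include mineral agar lacking acetic acid at matched pH, because the acid provides about 10 kcal/L. If calorie-free media give different survival, the shorter time cannot reflect reserves alone.
5. Use a pilot curve to allot dissection vials through day seven or beyond. Oenocytes gain lipid for about three days and later lose it, while small droplets appear in nearby fat body after about day five. Her series ended too soon to show this reversal.
6. Measure triglyceride and glycogen in flies close to death before writing that the stores ran out.

The evidence for this medium is narrow, and its benefit could come from minerals, pH or lower salt. The parallel vials will show whether it holds for her line. She should report each survival time with its medium, strain, sex and temperature.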